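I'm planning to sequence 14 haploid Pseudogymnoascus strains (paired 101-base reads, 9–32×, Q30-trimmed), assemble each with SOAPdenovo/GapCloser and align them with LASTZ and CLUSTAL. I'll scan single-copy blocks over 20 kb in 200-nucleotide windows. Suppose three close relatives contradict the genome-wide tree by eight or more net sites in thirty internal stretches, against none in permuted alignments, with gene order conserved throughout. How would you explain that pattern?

The natural explanation is homologous recombination: those stretches have a different ancestry from the rest of the genome, which strictly clonal descent would not produce.

Recurrent mutation could also contradict the tree, but among close relatives it should give scattered sites. Eight or more net sites favouring one alternative within a short stretch, thirty times over and never after permutation, is very hard to explain that way. Sequencing errors are similarly unlikely to reproduce another strain's alleles in runs, even at 9×. Paralogues or misassemblies could produce clusters, but your stretches lie inside long single-copy blocks with conserved gene order, and haploid strains have no second haplotype for the assembler to switch into.

Recombination therefore holds. These lineages, or their ancestors, exchanged DNA that replaced the corresponding sequence in place, and the return to the usual tree on either side roughly marks each tract's boundaries. The pattern alone does not say whether the exchange occurred through sex, parasexuality or another route of transfer.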